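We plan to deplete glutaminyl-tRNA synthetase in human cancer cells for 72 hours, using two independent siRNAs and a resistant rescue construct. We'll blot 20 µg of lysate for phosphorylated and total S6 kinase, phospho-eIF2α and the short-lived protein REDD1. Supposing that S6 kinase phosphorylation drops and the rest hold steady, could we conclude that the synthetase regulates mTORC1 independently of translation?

Off-target silencing is the usual objection, but your second siRNA and rescue cover that. My concern is that you would be judging a rate from what is present at harvest. Any stock depends on losses as well as gains. Bacteria counted inside immune cells, for instance, can seem efficiently killed when many have simply left alive.

Your stock is REDD1. If its destruction slowed over three days, it could hold steady on much less synthesis, while phospho-eIF2α reports only one route to inhibition. You would overestimate translation and perhaps claim a signaling function that isn't there.

Nobody knows whether that is why these markers fail, but both can look normal when this knockdown has cut synthesis by about 70%. So at 72 hours, label each knockdown and a non-targeting control with [³⁵S]methionine/cysteine for two hours. Count acid-precipitable label per cell, subtracting a cycloheximide-blocked background. If synthesis falls, titrate cycloheximide to bracket the deficit for all three days, and confirm with lactimidomycin. Only if neither lowers the phosphorylated fraction of S6 kinase can you call general inhibition an unlikely explanation.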